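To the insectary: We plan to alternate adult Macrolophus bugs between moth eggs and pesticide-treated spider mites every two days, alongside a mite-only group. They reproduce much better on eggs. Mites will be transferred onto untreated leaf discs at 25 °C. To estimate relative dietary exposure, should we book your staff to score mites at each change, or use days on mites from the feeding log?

Uptake from sprayed foliage would be the usual concern, but your discs are untreated.

The log, however, treats days as equivalent whatever preceded them, and organisms carry provisions from one environment into the next. Some Haemophilus strains give usable or erratic RNA in the same depleted broth depending on their starter culture, probably through stored heme. Your egg periods could similarly provision the bugs, so the log would exaggerate exposure and make avoidance resemble tolerance.

Book the scoring. Orius, another predatory bug, largely waits out two-day gaps in rich food, eating about a third as much poor prey per period, or roughly 15% overall instead of 50%. We can only suspect this in Macrolophus, so we'll offer both groups equal surpluses, count survivors over several cycles, and correct against bug-free discs. Base exposure on those counts.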